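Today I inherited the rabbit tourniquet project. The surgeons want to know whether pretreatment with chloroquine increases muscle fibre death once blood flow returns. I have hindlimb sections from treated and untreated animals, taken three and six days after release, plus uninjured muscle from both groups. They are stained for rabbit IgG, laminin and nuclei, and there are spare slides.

Chloroquine inhibits autophagy, which makes me cautious. Injured mouse fibres with reduced autophagy can take in IgG, even internalise dystrophin, and seemingly survive. That evidence is narrow, so I must check whether rabbits behave similarly.

I will label positive fibres leaky when their size and shape are normal, their nuclei peripheral and their surroundings free of infiltrate. Only positives surrounded or invaded by cells enter my necrotic percentage. At day 6, full-sized, IgG-negative, peripherally nucleated fibres in the same territory would suggest recovery, whereas small, centrally nucleated ones expressing embryonic myosin would reveal replacement.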